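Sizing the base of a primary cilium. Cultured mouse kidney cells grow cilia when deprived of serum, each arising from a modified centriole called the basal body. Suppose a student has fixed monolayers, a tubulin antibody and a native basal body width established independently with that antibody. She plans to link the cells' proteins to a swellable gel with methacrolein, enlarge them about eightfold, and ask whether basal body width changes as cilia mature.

Most people would first leave the cells in anchoring solution for an hour or more, as is usual with other reagents, and later divide every distance by the swelling of the gel. That calculation assumes that dense structures keep pace with their surroundings. Prolonged methacrolein treatment holds them back, probably by overfixing them. Expect centrioles to lose about 15% of their expanded width with a 20-minute treatment and about a third with three hours. Very brief treatment also gives small rings, so the useful window is narrow.

1. Incubate the fixed cells in 0.1% (v/v) methacrolein at 37 °C for **7–10 minutes**. Do this before gelation, because combining the two can break up the tubulin signal.
2. Take off the reagent promptly and wash two or three times in PBS, allowing 5 minutes each.
3. Embed in PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS and 0.15% TEMED for 1 hour at 37 °C. A gel with much less dimethylacrylamide can swell well while leaving centrioles compact.
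4. Heat at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8.
5. Wash, expand, immunolabel and expand again, then measure the gel's enlargement.
6. Measure about 20 end-on basal bodies at the same level, in cells grown like those used for the reference. Local expansion is their mean diameter divided by the native diameter, and it should match the gel factor.
7. Confirm that staining is unbroken and that two concentric structures retain their diameter ratio.

Support for this window is limited to centrioles in cultured cells, and it is not established for tissue. With a new target, fixative or sodium acrylate batch, test 3, 7, 10 and 20 minutes, then tune denaturation until local and gel expansion agree.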